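Dear Tomas,

What happens when a control has a life of its own? Virologists may divide a cell line's uptake of test particles by its uptake of particles bearing the standard envelope VSV-G. Some lines resist the standard, probably through a block specific to it, so their scores come out too high.

Immunologists can err the other way. Destroying an abundant protein increases surface display of its fragment, but can also increase the MHC molecule that holds it, probably by easing a fragment shortage. Dividing by MHC shrinks the effect. A sinking reference inflates a result, and a climbing one deflates it.

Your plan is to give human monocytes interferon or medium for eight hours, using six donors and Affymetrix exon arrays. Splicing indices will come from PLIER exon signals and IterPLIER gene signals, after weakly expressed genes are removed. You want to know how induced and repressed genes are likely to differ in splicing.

You will get both errors at once, because IterPLIER gene estimates swing further than PLIER exon estimates, probably through favouring bright probesets. In induced genes the reference climbs, as MHC does, and exons will look skipped. In repressed genes it sinks, as VSV-G does, and they will look included. Filtering on expression won't prevent this.

Your reference misbehaves in software, so the same arrays will serve. Process exons and genes both by RMA. Graph the index against gene fold change, which should give a flat cloud, and count skipped and included exons separately for induced and repressed genes. Distrust any split near 90:10 that flips between them.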